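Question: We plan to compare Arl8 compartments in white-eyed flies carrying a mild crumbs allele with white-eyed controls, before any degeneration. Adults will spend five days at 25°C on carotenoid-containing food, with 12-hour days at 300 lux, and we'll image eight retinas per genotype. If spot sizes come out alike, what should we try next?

Best answer: Look at how little your conditions ask of the tissue. A weak disposal system can keep up while little is sent to it, so gentle treatment can make it look healthy.

This defect needs light, probably because rhodopsin turnover supplies the cargo. The minimum intensity is unknown, but 300 lux may be nearly tenfold too low, and you could wrongly clear the mutant however many retinas you add.

Repeat with five 12-hour days at 2,100–2,500 lux, measured at the vials, and fully dark nights. This allele's retina stays intact for ten days on that schedule. Don't leave the lamps on overnight, because controls then form clusters too. Dissect both genotypes about six hours after lights-on, and confirm intact rhabdomeres with phalloidin. Before comparing sizes, look for rows of Arl8 compartments near the rhabdomere bases in controls. If rows are missing and clusters are rare, suspect that the light is still too weak.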